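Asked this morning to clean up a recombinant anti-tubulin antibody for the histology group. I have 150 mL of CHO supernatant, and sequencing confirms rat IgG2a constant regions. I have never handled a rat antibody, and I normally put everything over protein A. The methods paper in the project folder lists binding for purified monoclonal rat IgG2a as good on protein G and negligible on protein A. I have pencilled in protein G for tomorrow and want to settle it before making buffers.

I would question that advice if it came from whole serum, because a polyclonal result may not hold for one recombinant subclass. That is how protein A gets wrongly dismissed for black flying fox IgG1. Here, though, the published binding concerns monoclonal rat IgG2a, exactly the subclass I have, so it applies directly and I need no Fc alignment. Protein G stays in the plan. I will load at neutral pH, wash, elute at pH 2.7, neutralise immediately and exchange into PBS, keeping the flow-through until I have seen the gel.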